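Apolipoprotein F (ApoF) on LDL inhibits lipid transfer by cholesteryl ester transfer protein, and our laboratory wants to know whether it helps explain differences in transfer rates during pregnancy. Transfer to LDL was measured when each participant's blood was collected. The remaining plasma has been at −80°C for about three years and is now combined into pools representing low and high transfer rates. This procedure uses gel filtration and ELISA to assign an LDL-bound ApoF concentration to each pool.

The transfer rates describe fresh plasma, so the ApoF value must describe that state too. Years of freezing release most of LDL's ApoF, and an LDL-only assay could conceal a real relationship.

1. Calibrate tandem Superose 6 columns with size standards, because the released protein is recognized by its elution near 96 kDa.
2. Fractionate 250–500 µL of filtered plasma into 1 mL portions, and measure cholesterol to find LDL, where little ApoF may remain.
3. Continue the ApoF ELISA from ahead of LDL through the end of albumin, so that all three pools are covered. Separate them at the valleys and total concentration times volume in each.
4. Calculate **LDL-bound ApoF at collection = (LDL amount + 96 kDa amount) ÷ plasma volume loaded**. Do not include the 470 kDa HDL-associated complex, since it appears to keep its ApoF during storage.
5. Relate this estimate to the transfer rates. Never substitute a fixed multiplier, because the rate of release is poorly characterized.
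6. Include fresh plasma from a pregnant donor, since support for this reconstruction is limited. It should show no 96 kDa peak.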